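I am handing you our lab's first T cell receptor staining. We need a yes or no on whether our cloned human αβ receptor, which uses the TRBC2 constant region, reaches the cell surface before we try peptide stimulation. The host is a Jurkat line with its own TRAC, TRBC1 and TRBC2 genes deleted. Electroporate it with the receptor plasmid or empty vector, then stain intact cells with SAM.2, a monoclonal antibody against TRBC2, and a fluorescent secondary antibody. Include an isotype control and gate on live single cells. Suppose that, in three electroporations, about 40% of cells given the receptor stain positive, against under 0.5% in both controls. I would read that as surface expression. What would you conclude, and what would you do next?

Forty percent against under half a percent is at least an eightyfold difference, seen three times, and it is a believable fraction for plasmid delivery into Jurkat cells. Let's see whether anything besides surface receptor could reasonably produce it.

Electroporation makes holes, so could the antibody be seeing beta chain inside the cell? Those pores generally reseal within minutes, whereas expression takes hours, and cells that stay leaky fall outside your live gate. Sticky cells or a sticky secondary don't explain it either. The empty-vector cells received the same shock and reagents, and the isotype control is just as clean.

Could we be detecting the host's receptor, or a hybrid with your chains? In ordinary Jurkat cells, an introduced beta could pair with the endogenous alpha. Here TRAC and both TRBC genes are deleted, so your plasmid is the only source of either conventional chain. For the same reason, any cross-reaction with TRBC1 would be irrelevant.

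The antibody sees only beta, so the remaining question is whether beta could get out alone. Here I'm relying on known receptor biology: unpaired chains are largely retained and degraded, and efficient export requires assembly with alpha and the CD3 subunits, which Jurkat supplies. If overexpression exhausted the CD3, that would cap the brightness and leave surplus chains inside. It would be very unlikely to create a large false-positive population. Poor access to the epitope might have complicated a negative result, but you have a clear positive.

The unstained 60% most likely received too little plasmid or expressed it weakly, and they don't affect a yes-or-no answer. In a well of 100,000 cells you would still have about 40,000 bearing receptor, which should be ample for detecting activation. Staining can't tell us whether the receptor recognizes its peptide, but that is what your next experiment asks.

I agree with your reading, with high confidence: the receptor reaches the surface. Go ahead with peptide stimulation on presenting cells carrying the appropriate HLA, at the same interval after electroporation that gave you this staining.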